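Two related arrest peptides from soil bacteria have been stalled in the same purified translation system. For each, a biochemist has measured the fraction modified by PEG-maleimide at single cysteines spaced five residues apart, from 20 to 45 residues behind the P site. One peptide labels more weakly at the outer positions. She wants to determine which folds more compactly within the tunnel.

Suppose the tunnel shelters N residues. Compaction shortens the length per residue, so it raises N.

At distance d, labelling is approximately f = H × s(d − N), where s climbs from zero to one around the exit and H is that peptide's exposed plateau.

Far outside, f = H, which contains no N. Weaker labelling there can therefore belong to the extended peptide.

Dividing by each peptide's own H isolates s. She should estimate H from the flat outer positions and bracket N where f/H crosses 0.5. The larger N indicates greater compaction.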